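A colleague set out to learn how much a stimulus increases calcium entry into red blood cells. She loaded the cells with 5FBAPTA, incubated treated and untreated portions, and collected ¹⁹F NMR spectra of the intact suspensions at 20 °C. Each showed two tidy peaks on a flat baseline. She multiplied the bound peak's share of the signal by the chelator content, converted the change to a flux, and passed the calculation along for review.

Her fluxes are probably too low, however tidy the spectra look. At 20 °C, a further calcium-carrying form of the chelator, thought to be attached to hemoglobin, merges with the baseline. It may hold around a third of the chelated calcium.

She should repeat the measurement on cells washed in calcium-free saline, to remove outside calcium and leaked chelator, and then lysed by freeze-thawing. The decisive change is to collect relaxed spectra at 37 °C and treat the broad peak near 7.3 ppm as calcium-bound. Calling its area P, and the free and ordinary bound areas F and B, chelated calcium is C × (B + P)/(F + B + P). Total chelator per liter of cells, C, comes from a known spike of the potassium salt. The rise from the starting value, divided by time, gives each group's net flux.

Simply rescaling her old numbers would be unsafe, since the one-third figure rests on sparse evidence. She should fit P herself and verify that the three peaks account for the load. Meanwhile, her bound fractions stand as likely minimums.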